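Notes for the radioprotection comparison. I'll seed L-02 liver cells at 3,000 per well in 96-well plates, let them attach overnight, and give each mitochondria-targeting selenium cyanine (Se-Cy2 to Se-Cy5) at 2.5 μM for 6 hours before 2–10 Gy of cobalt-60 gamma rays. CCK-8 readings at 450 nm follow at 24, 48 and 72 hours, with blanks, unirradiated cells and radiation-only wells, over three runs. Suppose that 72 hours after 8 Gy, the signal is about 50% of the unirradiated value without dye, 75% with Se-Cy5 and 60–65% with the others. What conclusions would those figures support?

We start with what the reader sees, which is orange formazan made when cellular reducing equivalents convert WST-8. The signal reflects cell number multiplied by metabolic activity per cell. If the dyes were inert and gave no protection, every 8 Gy well would sit near 50%, so we need to explain an extra 25 points for Se-Cy5.

Could the dye supply that signal itself? Cyanines generally absorb mainly well to the red of 450 nm, and there is very little present. Even if all 2.5 µM remained and reduced WST-8 one for one, we would gain roughly 0.02 absorbance units, against the roughly 0.25 needed if controls read near 1. Direct interference is too small to be a likely explanation.

Could the dyes change the cells regardless of radiation? Mitochondria-targeted cations can be toxic or slow growth, but that would lower the signal and make us underestimate the benefit. All four exceed radiation alone, so any toxicity has not hidden their effect, although it could influence their order. In the other direction, Se-Cy5 would have to raise growth or metabolism by half, three days after a low-dose pretreatment, to mimic protection entirely. That is a large effect with nothing here to suggest it. Including each dye among the unirradiated wells would measure both possibilities directly.

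The figures would support that all four compounds lessen the radiation-induced loss of metabolic viability in L-02 cells, with Se-Cy5 performing best at 2.5 µM. It recovers about half of the lost signal, compared with roughly 20–30% for the others, which are too close to rank among themselves. We would describe this as short-term radioprotection at 72 hours after 8 Gy. Because arrested cells still reduce WST-8, lasting reproductive survival would need a colony assay, and these readings do not identify the mechanism.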